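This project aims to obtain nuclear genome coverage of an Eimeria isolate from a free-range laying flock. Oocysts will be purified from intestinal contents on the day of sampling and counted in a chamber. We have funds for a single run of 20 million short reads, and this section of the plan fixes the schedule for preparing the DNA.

Most people would extract immediately, yet fresh oocysts can yield almost entirely foreign reads. We will instead agitate them in 2% potassium dichromate at about 21°C for five weeks before washing and bead-beating. Nuclear coverage can improve dozens of times over, probably as host and bacterial DNA decays. Stopping at sporulation would forfeit most of that benefit, and organellar reads remain a minor share despite the wait. Because the interval rests on little evidence, we will confirm by weekly qPCR that parasite nuclear copies per nanogram have levelled off.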